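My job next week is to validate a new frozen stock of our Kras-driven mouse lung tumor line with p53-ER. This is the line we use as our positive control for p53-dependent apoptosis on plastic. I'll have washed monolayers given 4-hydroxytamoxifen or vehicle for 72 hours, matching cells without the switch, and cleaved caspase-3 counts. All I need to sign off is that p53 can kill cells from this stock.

Do I need gels for this? I would if I were going to take an absence of staining on plastic as evidence that p53 only arrests. In lines from this model, apoptosis at 72 hours can be visible in Matrigel and undetected in monolayers, for reasons still unresolved. Results vary among labs, which is why each line deserves its own check, floating cells included, before anyone trusts a negative.

But this line is our positive control on plastic. Its death is already detectable in the format I'm using, and my claim is only that p53 can kill it. Even if washing removes some dying cells, a controlled rise among those remaining still supports that claim. I am not estimating total killing or predicting what a tumor will do.

I'll compare the caspase-positive fraction with vehicle and make sure the drug leaves cells without the switch unharmed. If the usual rise appears with clean controls, I'll sign off the stock. Gels would add nothing to that decision, so I'm running the standard monolayer assay.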